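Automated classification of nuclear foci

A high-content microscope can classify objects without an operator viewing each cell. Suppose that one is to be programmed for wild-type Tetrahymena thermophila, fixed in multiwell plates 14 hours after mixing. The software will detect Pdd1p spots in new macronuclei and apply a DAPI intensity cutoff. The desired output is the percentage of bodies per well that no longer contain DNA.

The classifier needs an anti-DNA antibody channel. Bodies of this age harbor DNA and bind the antibody strongly while giving little DAPI signal, so a DAPI cutoff would systematically overstate DNA loss.

Retain the Pdd1p masks and calculate each spot's antibody intensity relative to its nucleus. Because plate fixation may alter staining, verify that DNase-treated wells and wells without the anti-DNA antibody lose the signal. Use Tlr1 FISH on a companion sample for support. Delete the DAPI rule, and export relative antibody staining with no conversion to DNA content.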